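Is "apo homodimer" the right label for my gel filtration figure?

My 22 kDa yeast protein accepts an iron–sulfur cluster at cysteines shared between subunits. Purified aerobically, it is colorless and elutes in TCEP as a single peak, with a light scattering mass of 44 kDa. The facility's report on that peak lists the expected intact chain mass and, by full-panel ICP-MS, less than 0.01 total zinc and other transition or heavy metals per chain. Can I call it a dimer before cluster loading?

Yes, label it an apo homodimer under the conditions you used.

The time to hesitate is when lack of color is the only evidence that a shared cysteine site is empty. An adventitious ion, zinc for instance, can sit there unseen and fasten two chains together, so that a protein whose apo form is monomeric purifies as a dimer. Sorting that out takes strong chelation, a ligand mutant and cluster reconstitution.

Your ICP-MS result already excludes that cause. One bridging ion in every dimer would amount to 0.5 metal per chain. You have less than 0.01 in the very peak you sized, enough to bridge at most about 2% of the dimers. There is essentially nothing for a chelator to remove. The TCEP takes care of disulfides, and light scattering shows that you are not looking at an elongated monomer.

Go ahead with the ordinary calculation: 44 kDa divided by 22 kDa gives two subunits. State the buffer, protein concentration and metal content in the legend, and use this preparation for cluster loading.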